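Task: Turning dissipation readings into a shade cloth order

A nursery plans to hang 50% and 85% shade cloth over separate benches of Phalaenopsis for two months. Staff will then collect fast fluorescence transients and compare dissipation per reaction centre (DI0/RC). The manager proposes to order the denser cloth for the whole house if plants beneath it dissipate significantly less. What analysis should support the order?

**Where the numbers come from.** A fluorometer records fluorescence climbing as photosystem II centres close. Its software derives DI0/RC using the early slope, treating each unit as isolated. If units share excitation, a property called connectivity, the early rise flattens and the equations underestimate the flux.

**Why the order is at risk.** In growth-room 'Edessa', a quarter of the light can mean roughly one and a half times the estimated connectivity. Lower dissipation in the dim plants can then lose significance on correction. Other cultivars and daylight under cloth may or may not follow suit, so examine the nursery's own traces.

**Procedure.**

1. Measure dark-adapted leaves of the same age on equally watered plants. Old, wilted leaves can give far lower connectivity estimates than young, watered ones.
2. Extract fluorescence at 50 µs (F50), 100 µs (F100), 300 µs (F300), 2 ms (FJ) and the maximum (Fm).
3. Find the measured early rise, W = (F100 − F50)/(FJ − F50).
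4. Find the rise expected without sharing, WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5).
5. Calculate VJ = (FJ − F50)/(Fm − F50).
6. Obtain the curvature constant, C = (WE − W)/[VJ × W × (1 − WE)].
7. Multiply each DI0/RC by the 1 + C from the same trace. A single factor for the whole house would merely rescale the original comparison.
8. Compare 1 + C between cloths, and put the original and corrected dissipation through identical tests.

**Making the call.** Do not simply prefer the corrected column. Increased sharing is the likely cause of the curvature change in shade, but altered leaf optics or a different mixture of photosystem II types has not been excluded.

If dissipation is significantly lower under dense cloth both ways, the manager's criterion is met. If it is lower only one way, supply both results, explain that the difference depends on the connectivity model, and choose the cloth on other grounds, such as growth and cost.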